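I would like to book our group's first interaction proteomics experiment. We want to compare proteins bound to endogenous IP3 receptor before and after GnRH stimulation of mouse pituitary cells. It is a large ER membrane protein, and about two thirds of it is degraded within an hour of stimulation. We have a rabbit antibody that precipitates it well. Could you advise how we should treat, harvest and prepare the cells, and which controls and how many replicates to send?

I'd compare vehicle with about 5 to 10 minutes of 100 nM GnRH, when the receptor is being ubiquitinated but is mostly intact. First, blot IPs from a 0, 5, 10, 20 and 60 minute pilot for receptor, ubiquitin and ERLIN2, a known recruited partner, to choose the time.

- Leave proteasome inhibitor out of the pilot and both arms, since the early harvest limits receptor loss. Inhibitors can weaken a real interaction even while recovery of the bait and a known partner improves. Whether that happens with your receptor is uncertain, so use one only as an extra pair of arms.
- Start with one or two 15 cm dishes per IP, and use more if receptor is scarce.
- Rinse in ice-cold PBS and lyse for 30 minutes on ice in 50 mM HEPES pH 7.5, 150 mM NaCl, 1 mM EDTA and 1% CHAPS, with protease and phosphatase inhibitors and 10 mM N-ethylmaleimide to preserve ubiquitin chains.
- Clear at 16,000 g, checking that little receptor pellets. Precipitate from equal protein for three hours, wash three times, rinse without detergent and freeze the beads.
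- Send four independent replicates per condition, each with a matched rabbit IgG control, making 16 samples.

Transient partners may wash off, so also pilot crosslinking intact cells with 1 mM DSP for 30 minutes on ice, quenched with Tris. Keep it if recovery improves.

For blots, warm samples at 37 °C, since boiling can aggregate the receptor. When booking, mention the N-ethylmaleimide and any DSP, and request normalization to recovered receptor.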